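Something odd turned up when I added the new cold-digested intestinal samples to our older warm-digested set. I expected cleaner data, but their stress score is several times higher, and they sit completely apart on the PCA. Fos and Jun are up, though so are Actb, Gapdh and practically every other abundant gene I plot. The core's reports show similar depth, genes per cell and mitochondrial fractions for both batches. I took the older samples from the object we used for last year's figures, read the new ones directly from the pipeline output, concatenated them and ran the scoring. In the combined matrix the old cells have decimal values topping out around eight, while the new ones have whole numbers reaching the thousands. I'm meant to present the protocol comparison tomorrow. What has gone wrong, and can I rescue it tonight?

You've almost certainly merged log-normalised old data with raw new counts, which inflates every abundant gene in the new cells. It's fixable tonight.

1. Recover the old raw counts from the pipeline output or counts layer, keeping your existing barcodes. Check they're integers, since Scanpy's .raw often holds logged values.
2. Merge raw counts on shared genes and apply matching QC.
3. Normalise everything to 10,000 counts per cell, log1p, then rerun variable genes, scaling, PCA and scoring.
4. Confirm Actb and Gapdh broadly overlap, then compare stress per sample within cell types, without integration.

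If the old counts are missing, apply last year's exact normalisation to the new cells alone. Tomorrow, mention that protocol and batch are confounded, even if cold now scores lower.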